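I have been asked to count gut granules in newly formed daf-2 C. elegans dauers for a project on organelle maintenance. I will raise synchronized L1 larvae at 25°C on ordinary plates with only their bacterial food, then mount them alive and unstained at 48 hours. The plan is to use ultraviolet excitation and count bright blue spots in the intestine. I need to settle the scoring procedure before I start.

The strain and age make me pause for a moment. When daf-2 larvae eat C1-BODIPY-C12 from L1 at 25°C, the bright labelled structures on dauer day 0 are predominantly lipid droplets, and the pattern persists when glo-4 removes the gut granules. Calling those objects granules would be a mistake.

But that concerns where a dye goes, and my worms will receive no dye. Blue intestinal puncta under ultraviolet light are the gut granules' own autofluorescence. The ordinary reading applies, so my job is simply to count them consistently.

First, I will record when each plate goes to 25°C and collect it 48 hours later. I will check for the slender body and constricted pharynx of a dauer, so that other larvae do not enter the sample.

Second, I will mount small batches gently and image them promptly. Injured or dying worms can develop a diffuse blue glow that obscures individual granules, so I will use only intact, living animals.

Third, I will find the intestine with transmitted light to limit ultraviolet exposure. I will then take a stack through the same region in each worm with a DAPI filter set, keeping exposure and slice spacing constant and avoiding saturation.

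Fourth, I will apply one background subtraction and one detection threshold to all the stacks. A spot that spans neighbouring slices counts once. I will compare a few automatic counts with the raw images to catch merged spots.

Finally, I will report autofluorescent granules per imaged region for each animal, along with the region's volume.

Nothing in this calls for an extra mutant or a fat stain. I will keep the planned procedure and score the bright blue puncta as gut granules.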